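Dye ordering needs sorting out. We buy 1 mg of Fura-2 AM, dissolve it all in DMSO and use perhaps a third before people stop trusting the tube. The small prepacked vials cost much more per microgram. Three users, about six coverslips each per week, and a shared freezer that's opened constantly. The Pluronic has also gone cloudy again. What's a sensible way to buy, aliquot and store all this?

Keep buying 1 mg, but split it into single-use aliquots the day you dissolve it. The usual problem is water getting into the DMSO at each opening and hydrolysing the ester. At 2 µM in 1 to 2 mL per coverslip, you need about 35 to 70 µg a week, so 1 mg represents three to six months of work.

- Let the vial reach room temperature before opening, then add 1 mL of fresh anhydrous DMSO to make 1 mM. Buy the DMSO in ampoules or small sealed bottles.
- Dispense one person's daily requirement, probably 10 to 15 µL, into small screw-cap tubes with O-rings, working in dim light.
- Store them at -20 °C in the dark, in airtight containers with desiccant, at the back of the freezer. Keep a fortnight's supply in a working box and the rest sealed separately, at -80 °C if you have space.
- Warm each tube before opening, dilute it just before loading and discard the leftovers.

Stored like this, aliquots generally last several months. If someone doubts the batch, dilute a little to about 1 µM in buffer and compare the excitation spectra with and without calcium. Intact ester doesn't respond, so a clear shift towards 340 nm means hydrolysis. Loading a coverslip alongside one with fresh dye is the more direct test.

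The cloudy Pluronic has most likely just got cold. Keep 20% F-127 in DMSO tightly capped at room temperature, and warm it to about 40 °C until clear. Replace it if it won't clear, or if it's an aqueous stock that might be contaminated. Mix it with an equal volume of dye stock just before adding buffer, rather than storing them together.

The 50 µg vials win if your use is sporadic or they cost less than three times as much per microgram and you keep wasting two thirds. Either way, keep a couple dry as a trusted backup.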